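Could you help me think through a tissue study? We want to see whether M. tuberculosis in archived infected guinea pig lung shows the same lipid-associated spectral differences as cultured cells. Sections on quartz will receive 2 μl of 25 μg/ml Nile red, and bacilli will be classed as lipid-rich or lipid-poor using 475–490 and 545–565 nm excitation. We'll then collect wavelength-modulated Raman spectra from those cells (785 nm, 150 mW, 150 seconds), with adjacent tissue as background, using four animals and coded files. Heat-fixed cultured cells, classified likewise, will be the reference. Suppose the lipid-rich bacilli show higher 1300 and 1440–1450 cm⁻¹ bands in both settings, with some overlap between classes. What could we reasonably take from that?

Let's start with the dye, since it concentrates in the very cells we call lipid-rich. We apply only 50 ng, and 785 nm lies well beyond its absorption, so we expect little resonance enhancement, while wavelength modulation suppresses residual fluorescence. To create our difference, it would have to rival the far more abundant lipid, and it should then bring conspicuous aromatic bands too. Increases at 1300 and 1440–1450 cm⁻¹ fit the CH₂ twisting and bending of acyl chains much better.

Then we have the tissue. Host lipid can contribute to those bands, but adjacent background accounts for much of it, and it cannot explain the same difference in culture. We should check the archive's history, because paraffin processing extracts neutral lipid and leaves wax with similar bands. That would undermine the tissue comparison, though it would more likely erase the staining classes than reproduce the culture pattern, and it doesn't apply to frozen sections.

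With lipid-preserving sections, we can reasonably conclude that bacilli in lung show a lipid-associated spectral difference like that of cultured cells, consistent with more acyl lipid in the lipid-rich class. The overlap fits continuously varying lipid content and limits classification of individual cells. These bands alone won't identify the lipid or establish dormancy.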